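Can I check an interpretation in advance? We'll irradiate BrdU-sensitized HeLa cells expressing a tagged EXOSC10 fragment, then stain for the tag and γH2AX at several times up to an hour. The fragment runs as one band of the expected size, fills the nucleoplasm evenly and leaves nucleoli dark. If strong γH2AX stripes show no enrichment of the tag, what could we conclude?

Degradation would be the common suspicion, but your single, correctly sized band argues against it.

With a negative localization result, I ask whether a bright pool elsewhere could be masking the signal, and probably withholding protein as well. Endogenous EXOSC10 has such a pool in nucleoli, so its stripes get missed. It calls for release with an hour of 40 nM actinomycin D, enough to inhibit RNA polymerase I without the polymerase II block that impairs recruitment.

Your fragment, however, is already in the nucleoplasm, with no nucleolar pool to outshine a stripe or to release. Go ahead without the drug, and read that outcome in the ordinary way: the tagged fragment doesn't detectably accumulate at damage under these conditions.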